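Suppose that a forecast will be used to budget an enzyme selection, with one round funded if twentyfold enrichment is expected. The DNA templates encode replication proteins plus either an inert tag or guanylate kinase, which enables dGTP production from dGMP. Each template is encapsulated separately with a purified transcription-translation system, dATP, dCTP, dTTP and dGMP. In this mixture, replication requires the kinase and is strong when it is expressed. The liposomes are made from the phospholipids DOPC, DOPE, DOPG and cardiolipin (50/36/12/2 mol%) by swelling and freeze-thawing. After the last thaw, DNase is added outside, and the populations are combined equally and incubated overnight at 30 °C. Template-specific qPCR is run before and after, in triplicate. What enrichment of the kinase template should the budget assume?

Enrichment is the kinase template's amplification divided by the tag template's. If the first copies a hundredfold and the second stays unchanged, twentyfold is easy, but that depends on the tag template getting almost no dGTP.

Could contaminating kinase activity supply it? Replication requires the expressed enzyme in this mixture, so that background should be small. Could templates swap compartments? The populations meet only after freeze-thawing, fusion should be limited, and DNase destroys escaped DNA. Neither seems decisive.

Does the kinase's benefit stay inside its own liposome? An ideal bilayer holds nucleotides very well, but freeze-thawed liposomes in a protein-rich, magnesium-rich mixture are imperfect. Some have transient defects, and some burst overnight. DNase does nothing to escaped nucleotides or enzyme. With no wash described, the outside solution also contains dGMP, ATP and the enzyme that converts dGDP to dGTP. A little released kinase could therefore turn the exterior into a shared supply, so I cannot count on dilution.

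How much would a tag template need? Taking a few thousand guanines per copy, a hundred copies require a few hundred thousand dGTP molecules. In a liposome four micrometers across, that totals only about 15 µM, delivered over a whole night. Polymerization consumes what enters and maintains the inward gradient. Meanwhile, the kinase liposomes reach a plateau, allowing slower neighbors to catch up.

What does that do to the ratio? If just a tenth of the tag liposomes replicated fully, that population would grow about elevenfold, cutting hundredfold enrichment to nine. If a third did, it would be three. Reaching twenty requires keeping that fraction below about four percent. Testing the populations separately would miss this, and triplicate qPCR would only measure the loss more precisely.

I would budget for roughly twofold to threefold enrichment, with a real risk of almost none, and would not fund the round on this forecast. The exact figure is a judgment, but I am fairly confident that nucleotide sharing makes twentyfold too optimistic.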